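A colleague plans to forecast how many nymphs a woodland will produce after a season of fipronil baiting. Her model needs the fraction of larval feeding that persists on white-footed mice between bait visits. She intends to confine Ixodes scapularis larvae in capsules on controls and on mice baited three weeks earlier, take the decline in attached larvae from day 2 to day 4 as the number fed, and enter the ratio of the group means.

The feeding input needs to change before the forecast is run. When mice are incompletely protected, the decline in attachment overlooks a greater fraction of fed larvae on treated animals than on controls. Expect efficacy to be overstated by about 10 to 15 percentage points. That matters greatly in a model driven by survivors, because an input of zero would predict no nymphs from baited mice even while they were shedding fed larvae.

She should apply 40 larvae to each of about ten mice per group and house them singly over water moats. The moats need searching for replete larvae twice daily through day 4, and afterward while any live larvae feed. She should retain each host's total, as survivors may all come from one mouse. With control mean C and treated mean T, efficacy is 100 × (C − T) / C, and the fraction her model needs is T/C.

To include later losses, she can hold the collected larvae for eight weeks and repeat the calculation with molted nymphs. I recommend adding the moats and building the forecast on the recovered ticks.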